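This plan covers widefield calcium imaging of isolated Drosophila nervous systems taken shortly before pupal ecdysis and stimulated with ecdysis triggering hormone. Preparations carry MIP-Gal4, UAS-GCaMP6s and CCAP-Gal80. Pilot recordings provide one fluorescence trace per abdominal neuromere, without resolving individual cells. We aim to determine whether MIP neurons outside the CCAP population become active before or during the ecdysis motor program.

We will establish which cells supply the fluorescence before interpreting its timing. Despite its name, CCAP-Gal80 leaves MIP-Gal4 partly active in the CCAP neurons of abdominal neuromeres 1–4. These neurons initiate ecdysis, so any GCaMP they retain could produce a signal that we would wrongly assign to their neighbors.

The same cells express both bursicon subunits, and Burs-Gal80 and Pburs-Gal80 suppress this driver more completely in them. Our primary recordings will therefore use Pburs-Gal80, which has the narrower pattern.

That choice is supported by qualitative larval reporter staining, so we will check it in our own preparations. After recording, we will fix the tissue and label CCAP together with GCaMP, using anti-GFP. A genotype will qualify if its CCAP cells in neuromeres 1–4 lack GFP staining while other MIP cells retain it.

The CCAP/MIP neurons in neuromeres 8–9 are mapped as bursicon-negative and should still fluoresce. Regions containing their cell bodies or processes will be reported as mixed. Onset times will then be calculated for the remaining regions.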